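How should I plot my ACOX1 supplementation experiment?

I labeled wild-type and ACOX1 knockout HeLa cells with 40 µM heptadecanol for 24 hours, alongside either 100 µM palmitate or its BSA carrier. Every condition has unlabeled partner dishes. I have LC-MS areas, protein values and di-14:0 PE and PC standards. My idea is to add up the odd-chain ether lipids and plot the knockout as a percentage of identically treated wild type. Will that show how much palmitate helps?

**Best answer:** Make two panels, one for PE and one for PC, because your percentage would be distorted twice. Expect palmitate to restore most of the knockout's ether PE labeling while its ether PC stays flat, so adding them shrinks the fold recovery. Palmitate also cuts wild-type ether PC labeling considerably. Your denominator therefore falls, closing part of the gap without any improvement in the knockout.

Put PE(O-39:7) in the main panel and PC(O-37:4) in the supporting one, after confirming that both are abundant and accumulate during labeling. For every dish, work out (marker area / class standard area) × standard amount / mg protein. Plot labeled minus unlabeled values in arbitrary units.

Rescue is the increase in knockout PE from carrier to palmitate. Show both wild-type conditions beside it so readers can judge how complete it is, and check that other labeled ether PE species agree.

If ether PC falls, look at palmitoyl diacyl PC before claiming inhibition. A rise there suggests a change in PC composition, although the mechanism remains unsettled.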